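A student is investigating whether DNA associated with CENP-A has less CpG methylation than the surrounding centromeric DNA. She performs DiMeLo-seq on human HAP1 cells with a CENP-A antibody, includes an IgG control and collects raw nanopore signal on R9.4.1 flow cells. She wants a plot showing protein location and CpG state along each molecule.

These reads arise when antibody-tethered Hia5 adds 6mA beside existing CpGs. The pore senses several bases together, so both marks can influence the same stretch of current.

**1. Why should she avoid taking both tracks from Megalodon's all-context model?**

Its CpG accuracy falls sharply near 6mA. The least trustworthy calls would coincide with CENP-A, confounding her comparison in a direction she cannot predict.

**2. How should she build the tracks?**

She should call CpGs with Nanopolish or nanoHiMe, hidden Markov model callers that tolerate the label. Log-likelihood ratios of 1.5 or more mean methylated, those of −1.5 or less mean unmethylated, and others are omitted. She should score 6mA separately in nanoHiMe windows of around 50 bp, tune an initial threshold of 32 against IgG, and combine calls by read and position.

**3. Would good genome-wide bisulfite agreement validate her plot?**

No, because most of the genome carries little label. Support for these callers is still limited, so she should examine correlations and mean signed differences inside and outside labelled domains, wherever bisulfite reads map reliably.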